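To show where an RNA lies in a living zebrafish embryo, a guide RNA leads a fluorescent Cas13 protein to it. Dye on the guide's protein-binding end can abolish labelling, probably by disrupting folding or recognition, while the same dye at the other end helps. In general, a negative result can belong to one labelled version of a molecule alone.

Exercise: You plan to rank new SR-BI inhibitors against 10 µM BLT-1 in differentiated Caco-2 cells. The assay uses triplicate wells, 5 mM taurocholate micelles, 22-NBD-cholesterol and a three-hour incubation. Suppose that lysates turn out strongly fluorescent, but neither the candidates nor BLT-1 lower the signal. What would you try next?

Solution: Every well depends on a single dye conjugate, and conjugation can change which partners a molecule uses. Cholesterol takes the guide's place, and SR-BI that of Cas13. However, the guide simply fails, whereas this sterol probably enters passively, leaving the inhibitors nothing to block. Potent compounds could thus be written off.

Change the probe before adding replicates, because 22-NBD-cholesterol can leave SR-BI activity invisible. Published experience is inconsistent, so test that explanation by running it beside 21-methylpyrenyl-cholesterol, both at 5 µM. BLT-1 should lower pyrene uptake by over 60% while NBD stays near vehicle. If so, rank the compounds with pyrene. If neither responds, check inhibitor activity and receptor expression. Keep NBD as a passive control only after ezetimibe and knockdown tests, since its uptake can fall under other conditions.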